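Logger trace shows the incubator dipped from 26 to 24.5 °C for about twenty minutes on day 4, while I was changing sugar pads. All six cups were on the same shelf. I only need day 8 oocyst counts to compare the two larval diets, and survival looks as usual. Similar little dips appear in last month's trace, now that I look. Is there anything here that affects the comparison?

No, your comparison is fine. A drop of 1.5 °C for twenty minutes is far too small to have a measurable effect on day 8 oocyst counts, and by day 4 the parasites are past their most temperature-sensitive early stages. All six cups shared the shelf, so both diets had the same exposure anyway.

The dip is what you would expect from opening the door, and last month's are very likely pad changes too. Note it in your records and dissect on day 8 as planned, keeping all the cups in.

When you count, alternate between diets and have someone code the cups so that you score them blind. Record the cup for every mosquito, since cups are your replicates, and report both the proportion infected and the oocysts per midgut. If you can, save a wing from each female. Larval diet changes body size and therefore blood meal size, so wing length will help you interpret any difference you find.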